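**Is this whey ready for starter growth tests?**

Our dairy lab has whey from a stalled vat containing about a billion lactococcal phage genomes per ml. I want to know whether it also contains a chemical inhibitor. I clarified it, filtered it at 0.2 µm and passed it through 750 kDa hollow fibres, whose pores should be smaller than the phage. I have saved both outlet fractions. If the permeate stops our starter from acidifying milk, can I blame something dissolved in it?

**Best answer**

You first need to show that the permeate cannot infect the starter. Membrane ratings are nominal and pores vary, so particles that look too large can still cross. Even 95% removal would leave you fifty million genomes per ml, and the accompanying phage could stall the culture just as the untreated whey does.

Choose the membrane this way:

1. Run about 10 ml through 750, 500 and 300 kDa in turn, concentrating tenfold each time. Sample each permeate before feeding it onward.
2. Bring the fractions to their starting-volume equivalents with sterile buffer.
3. Run qPCR, then multiply copies per ml by the volume added to the milk. That remaining dose matters more than the percentage removed.
4. Test every fraction for plaques on your susceptible starter, with feed and buffer as controls.

Use the largest cutoff whose permeate shows no infectivity, and confirm it with whey filtered directly, since later membranes in a series receive less phage. Limited evidence supports 500 kDa for oyster herpesvirus, but your phage may require something tighter.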